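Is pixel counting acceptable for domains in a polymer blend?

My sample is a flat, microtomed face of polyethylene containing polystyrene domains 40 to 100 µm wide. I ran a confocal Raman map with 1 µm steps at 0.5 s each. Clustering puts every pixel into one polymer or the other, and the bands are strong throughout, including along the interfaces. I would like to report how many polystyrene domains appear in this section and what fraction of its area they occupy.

Yes, it is. Quick maps tend to undercount when weak spectra go unassigned, as at the rims of loose particles on a filter, and that calls for optical sizing. Your section gives strong signal across the boundaries and has no unassigned pixels, so that loss is absent. Count the connected polystyrene regions, and divide polystyrene pixels by total pixels for the area fraction. Reports on mapping accuracy vary between labs, so check a few boundary labels against their spectra as you normally would, and report the figures without adjustment.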